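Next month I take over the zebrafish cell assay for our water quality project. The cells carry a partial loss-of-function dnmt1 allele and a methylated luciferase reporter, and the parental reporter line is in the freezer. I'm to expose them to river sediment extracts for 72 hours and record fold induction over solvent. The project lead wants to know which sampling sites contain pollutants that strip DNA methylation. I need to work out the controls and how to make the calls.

Luciferase reports expression, and expression can rise from a promoter that is still methylated. Human tumor cells with a small amount of truncated DNMT1 can respond that way to EZH2, EED or class I HDAC inhibitors given alone. I can't assume that carries over to fish cells with another allele, so I'll find out before using up the extracts.

I'll thaw the parental line and run it next to the mutant. Both get solvent, 1 µM tazemetostat, 300 nM mocetinostat or 200 nM decitabine for 72 hours, followed by an expression reading. Induction by tazemetostat or mocetinostat would tell me to expect positives that don't demethylate. Induction by decitabine alone would make those less likely for this reporter.

The calls themselves have to come from DNA in both cases. I'll save cells from duplicate plates and bisulfite-sequence the reporter promoter for each active extract and its solvent control. A site gets flagged for demethylating activity when its extract lowers methylation. If the extract only raises the light, I'll record the site as having reporter-inducing activity.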